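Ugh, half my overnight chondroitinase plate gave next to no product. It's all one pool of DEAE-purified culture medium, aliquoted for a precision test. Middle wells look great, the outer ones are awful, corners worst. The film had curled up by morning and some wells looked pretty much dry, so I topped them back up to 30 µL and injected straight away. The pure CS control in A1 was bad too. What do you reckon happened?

Almost certainly the film lifted and the outer wells evaporated. Corners dry fastest, and your pure CS failing in A1 points to position rather than sample. Concentrating salts and drying would have stopped the enzyme, and topping up just before injection gave it no chance to work.

For the rerun:

1. Use capped PCR tubes or a heat-sealed PCR plate in a thermocycler at 37 °C, with the lid around 50 °C to prevent condensation.
2. If you only have an incubator, use firmly pressed foil and a humidified box, and fill the outer wells with water instead of samples.
3. Raise the volume to 50 to 100 µL if sensitivity allows, or try two to four hours, checking the yield against your good middle wells.
4. Put CS controls in both central and outermost sample positions.

You can test the seal first by incubating 30 µL of water per well overnight and checking the corner volumes. If volumes hold but edge digests still fail, check for uneven heating.

Any leftovers probably still contain intact CS, so restore the volume, add fresh enzyme and redigest. Repeat the precision test with fresh aliquots, though, since this plate mostly measured evaporation.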